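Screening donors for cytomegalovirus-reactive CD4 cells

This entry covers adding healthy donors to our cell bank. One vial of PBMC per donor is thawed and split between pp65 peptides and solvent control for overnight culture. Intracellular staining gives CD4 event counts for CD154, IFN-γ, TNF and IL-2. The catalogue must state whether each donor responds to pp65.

1. Score cells producing any of the three cytokines. CD154 alone can overcount responders because noise and non-specific activation survive background subtraction.
2. Compare peptide and control counts by one-sided Fisher's exact test, requiring a Benjamini–Hochberg adjusted value of 0.01 or less to limit chance calls.
3. Also require at least threefold the control frequency, since trivial increases can reach significance.
4. Check both readouts in seronegative and seropositive donors. The CD154 concern comes from limited tuberculosis work, varies between laboratories, and may not carry over to cytomegalovirus.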